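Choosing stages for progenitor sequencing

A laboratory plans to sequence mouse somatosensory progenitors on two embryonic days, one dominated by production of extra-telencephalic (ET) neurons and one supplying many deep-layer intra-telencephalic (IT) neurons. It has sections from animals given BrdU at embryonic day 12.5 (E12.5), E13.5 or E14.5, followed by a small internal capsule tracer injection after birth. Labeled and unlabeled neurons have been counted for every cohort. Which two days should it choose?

These counts cannot settle the choice, because unlabeled neurons are not necessarily IT. Small capsule injections mostly reach the E13.5 cohort. Neurons born at E12.5 escape them, yet also lack callosal labeling. Subtraction would make IT production appear to come first and send the laboratory to the wrong progenitors.

IT neurons should instead be marked through the callosal axons that they broadly extend while immature.

1. On postnatal day 5, ahead of major pruning, saturate the corpus callosum with 0.5% fluorescent cholera toxin B. Start 1.0 and 1.4 mm behind bregma and 0.5 mm lateral, spreading about 460 nl per site across depths of 1.05–1.35 mm, no faster than about 9 nl per second.
2. Examine the opposite hemisphere five days later, keeping only brains with most upper-layer neurons labeled.
3. For each layer and cohort, divide tracer-positive BrdU-labeled excitatory neurons by all BrdU-labeled excitatory neurons.

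The likely choices are E13.5, when traced ET births peak, and E14.5, which supplies most layer 5 and about half of layer 6 IT neurons.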